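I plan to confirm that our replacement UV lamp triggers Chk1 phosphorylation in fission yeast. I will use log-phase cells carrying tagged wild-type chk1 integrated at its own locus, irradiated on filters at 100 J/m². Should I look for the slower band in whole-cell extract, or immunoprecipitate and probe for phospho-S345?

Choosing a less sensitive readout for a yes-or-no question can be risky, because a small response may sink into background. It takes a weak responder for that to happen. Multicopy expression lowers the shifted fraction of Chk1, for instance, and a mutation can lower it until a phosphorylated protein appears unmodified. Such negatives need immunoprecipitation from about 10 mg, followed by phospho-S345 and tag blots.

Your protein is wild type and expressed from an integrated gene, which is where the shift is readily seen. Use whole-cell extract. Load untreated and irradiated samples in adjacent lanes, probe for the tag, and accept a clear induced shift as confirmation that the lamp does its job.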